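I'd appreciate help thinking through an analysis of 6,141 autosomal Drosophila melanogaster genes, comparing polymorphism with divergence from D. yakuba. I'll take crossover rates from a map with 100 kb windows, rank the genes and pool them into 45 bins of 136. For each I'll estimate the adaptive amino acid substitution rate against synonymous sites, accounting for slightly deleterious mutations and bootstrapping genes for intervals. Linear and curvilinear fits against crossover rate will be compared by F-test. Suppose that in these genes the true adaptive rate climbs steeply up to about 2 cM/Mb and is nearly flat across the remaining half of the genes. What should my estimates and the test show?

You should expect the binned estimates to rise steeply up to about 2 cM/Mb and then scatter around a plateau, with the curvilinear model fitting significantly better. A straight line should still slope upward, but it will overpredict at the lowest and highest crossover rates and underpredict near the bend. Individual bins will be noisy, though pooling 136 genes should give bootstrap intervals that are modest relative to a steep rise.

Could the binning itself decide the shape? It could if there were so few bins that the bend was averaged away, or if the plateau rested on one or two points. Here, about half the genes lie on each side of the bend, giving roughly 22 bins for the rise and 22 for the plateau. Shifting the boundaries only exchanges genes with similar crossover rates between neighbouring bins, and just one bin can straddle the turn. Halving or doubling the bin count would change the scatter and the exact P value while leaving both limbs well sampled. With 45 points, a three-parameter curve also leaves 42 residual degrees of freedom for the F-test against a nested straight line.

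The straightforward expectation therefore holds. Your estimates should recover a rise that levels off near 2 cM/Mb, and the F-test should favour the curve.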